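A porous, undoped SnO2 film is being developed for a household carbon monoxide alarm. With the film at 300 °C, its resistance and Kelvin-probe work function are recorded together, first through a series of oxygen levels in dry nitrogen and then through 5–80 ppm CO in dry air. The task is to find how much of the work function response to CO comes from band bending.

An oxygen reference can fail on flame-made, undoped γ-WO3, where molecular adsorption may shift work function without a matching resistance change. This film is SnO2, which shows classical band bending, so the standard calibration applies.

Confirm as usual that R and φ rise reversibly with oxygen and that ln R is linear in φ. The slope is 1/(m_ref·kT), with kT = 49 meV. For each CO step, calculate the band bending as qΔVs = m_ref·kT·ln(R/R_air). Provided the bulk is unchanged, the remainder, Δφ − qΔVs, is the change in electron affinity.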